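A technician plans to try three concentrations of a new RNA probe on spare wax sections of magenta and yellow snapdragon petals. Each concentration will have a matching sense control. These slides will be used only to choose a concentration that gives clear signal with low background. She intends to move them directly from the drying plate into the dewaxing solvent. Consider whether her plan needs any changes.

Question 1. When can moving such slides directly into solvent cost useful information?

Answer. It can do so when the aim is to relate expression to pigment within a section. Snapdragon's water-soluble magenta and yellow can still be present in wax and then disappear during dewaxing and later steps, though this is only thinly supported. For that aim, one inspects the slides in wax and photographs any colour as a guide to the pigmented areas.

Question 2. Which detail determines whether that concern applies to her slides?

Answer. They are spares whose only purpose is to select a probe concentration. She will judge signal and background on the developed sections against their sense controls. That judgement requires no map of which cells were magenta or yellow, so losing the colour takes nothing from it.

Question 3. What should she do?

Answer. She should dewax straight away, as planned. She should then hybridize comparable sections at the three concentrations, keep washing and development the same, and choose the concentration that gives clear antisense signal with little background.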